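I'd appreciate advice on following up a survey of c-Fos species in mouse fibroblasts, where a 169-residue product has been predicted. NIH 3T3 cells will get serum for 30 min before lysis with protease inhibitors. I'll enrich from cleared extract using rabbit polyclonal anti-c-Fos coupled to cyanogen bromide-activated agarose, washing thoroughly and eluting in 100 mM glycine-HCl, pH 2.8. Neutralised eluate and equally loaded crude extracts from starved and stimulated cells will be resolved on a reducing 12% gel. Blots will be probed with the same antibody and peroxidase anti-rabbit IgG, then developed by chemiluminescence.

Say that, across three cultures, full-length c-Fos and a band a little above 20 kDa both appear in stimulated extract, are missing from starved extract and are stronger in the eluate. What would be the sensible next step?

A band of that size in an antibody eluate first brings light chain to mind. Some rabbit IgG can leach from the agarose, and your anti-rabbit secondary could detect its light chain at roughly 25 kDa. However, your band is also in crude stimulated extract, which never touched the column, and is absent from starved extract. Leached antibody can't explain that. It could add to the eluate signal, so the apparent enrichment deserves a simple check, but it doesn't undermine the inducible band.

The real uncertainty is identity. A 169-residue product would be roughly 19 kDa, so migration a little above 20 kDa is reasonable. But using the same polyclonal for capture and detection would also enrich a cross-reacting, serum-induced protein. A fragment of full-length c-Fos would likewise follow the pattern you describe. Inhibitors make cleavage after lysis less likely, although c-Fos is also turned over quickly inside cells. These alternatives are reasons to identify the band, and more blots with the same antibody won't separate them.

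I'd therefore scale up the enrichment, excise the band and identify it by LC-MS/MS, with the full-length band and the matching region of a starved-cell eluate for comparison. Run a buffer-only column eluate and a secondary-only blot alongside to see how much light chain is present. Include the predicted sequence in the search and look for coverage confined to it, especially any unique peptide or predicted terminus, using a second protease if needed. Confirming the terminus matters because internal c-Fos peptides alone won't distinguish your product from a breakdown fragment. For now, you have a credible serum-inducible, c-Fos-immunoreactive species that is worth sequencing.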